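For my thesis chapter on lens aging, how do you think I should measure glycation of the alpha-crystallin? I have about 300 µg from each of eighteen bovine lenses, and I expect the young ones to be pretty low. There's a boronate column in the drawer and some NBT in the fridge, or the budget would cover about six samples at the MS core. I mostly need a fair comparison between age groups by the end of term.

I'd run all eighteen on the boronate column under dissociating conditions, then spend the MS budget checking six. MS alone leaves too few animals per group, and NBT is likely to struggle with your young samples because the signal is small and protein thiols add background.

The catch is that alpha-crystallin forms assemblies of roughly 20 to 40 subunits, so one glycated subunit can retain many unmodified ones. Assembly size also changes with age, which could bias a native comparison.

Assuming it's an HPLC column that tolerates urea, start with 50 mM HEPES or EPPS, pH 8.5, 20 mM MgCl2 and 6 M urea, eluting with 200 mM sorbitol in the same buffer. Make the urea fresh and never heat it. Reduce samples with 5 mM DTT, spin desalt to remove lens sugars, and inject about 40 µg in duplicate. Tryptophan fluorescence, if available, will see small bound peaks better than A280. First set aside 50 µg per lens without urea for MS.

Give yourself a week to test this on spare or commercial alpha-crystallin, with a positive control prepared in 0.5 M glucose at 37 °C for five to seven days. Mixtures of treated and untreated protein should respond linearly. Also load an old sample with sorbitol already in the buffer, because anything retained until the cleaning wash is sticking nonspecifically. Then randomise the run order, repeat a pooled control throughout, and treat each animal as one replicate.

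Ask the core for intact masses on three young and three old samples, looking for +162 Da on both alphaA and alphaB. If the column fails or the young samples are below quantitation, use those six slots for peptide mapping of independent pools within each age group. Furosine analysis is a good alternative for all eighteen if a nearby food lab runs it.

Describe the result as early glycation. Boronate misses most advanced glycation products, so a modest age trend would be quite believable.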